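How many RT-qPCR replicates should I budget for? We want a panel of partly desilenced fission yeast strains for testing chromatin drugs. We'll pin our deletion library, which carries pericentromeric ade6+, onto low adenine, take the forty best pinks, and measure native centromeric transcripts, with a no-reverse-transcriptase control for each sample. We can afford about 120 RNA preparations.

**Best answer.** Genomic DNA is the usual fear with repeat transcripts, but your controls will reveal it.

Your budget depends more on how the forty get in, which is by a modest shift in an indirect signal. Among thousands of mutants, unrelated disturbances can produce many such shifts and outnumber the ones you want. Here, many deletions probably change pigment without touching silencing. You risk replicating dozens of irrelevant strains and ending with too few for a panel.

Choose by growth without adenine. Colour finds strong defects about as well, but intermediate growth is roughly four times richer in known silencing genes than intermediate colour, on limited evidence. Pin in quadruplicate on adenine-free PMG with wild type, clr4Δ and sir2Δ, for about five days at 32°C. Score growth as strong, intermediate, slightly above wild type or wild type. Keep the top two classes whatever their colour, saving no places for pinks. Then budget three independent cultures per strain, starting with the intermediate growers, your likeliest partial mutants.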